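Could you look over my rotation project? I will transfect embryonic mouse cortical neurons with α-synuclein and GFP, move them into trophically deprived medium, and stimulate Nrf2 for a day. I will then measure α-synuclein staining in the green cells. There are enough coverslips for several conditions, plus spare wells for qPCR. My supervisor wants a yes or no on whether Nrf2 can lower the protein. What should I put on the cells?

Most people would reach for 10 µM tBHQ, and it would hand your supervisor a false no. Your neurons keep Nrf2 epigenetically repressed. Trichostatin A (TSA) releases it, but even then tBHQ gives no detectable decrease in over-expressed α-synuclein. Raising the dose is unattractive, because tBHQ already kills neurons at 10 µM.

Put 1 µM TSA on your coverslips for 8 hours, then 250 nM CDDO-TFEA for 24 hours. That pairing lowers the protein through Nrf2, although neither compound does alone. Run vehicle, single-compound and Nrf2-knockout conditions alongside it.

Keep your spare wells free of astrocytes, whose response could disguise unresponsive neurons. Use them to verify increased Nrf2 mRNA after 16 hours of TSA, and increased Hmox1 and Nqo1 after both compounds. Also measure the stress gene Jun and count survivors, because how well neurons tolerate the pair is still uncertain.

Base your answer on α-synuclein staining in the TSA plus CDDO-TFEA condition, and continue with that treatment if staining falls without harm to the cells.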